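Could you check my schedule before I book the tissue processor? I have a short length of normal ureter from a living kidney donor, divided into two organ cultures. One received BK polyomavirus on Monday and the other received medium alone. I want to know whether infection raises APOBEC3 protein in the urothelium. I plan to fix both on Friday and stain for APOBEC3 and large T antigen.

Move the booking to about 21 days after infection, for both pieces. Resting urothelium shows APOBEC3 late, when damaged infected cells are being expelled, so Friday would probably give you a misleading negative. Even at two weeks, large T antigen can be widespread with hardly any APOBEC3.

On several section levels, locate cells leaving the surface and score their antigen-negative neighbours separately against the mock, since most staining appears there. The date is approximate and lightly tested. If you see viral antigen without extrusion or APOBEC3, you probably still fixed too soon.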